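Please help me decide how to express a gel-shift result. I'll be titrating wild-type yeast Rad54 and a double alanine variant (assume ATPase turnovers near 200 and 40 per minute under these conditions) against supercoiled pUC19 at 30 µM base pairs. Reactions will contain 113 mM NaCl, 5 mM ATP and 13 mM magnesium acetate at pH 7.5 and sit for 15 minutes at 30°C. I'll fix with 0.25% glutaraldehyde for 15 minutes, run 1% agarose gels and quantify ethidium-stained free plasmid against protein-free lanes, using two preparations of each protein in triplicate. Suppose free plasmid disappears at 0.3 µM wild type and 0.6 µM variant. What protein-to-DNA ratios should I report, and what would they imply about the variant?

The gel measures ethidium-stained DNA remaining at the free-plasmid position after fixation. At 2,686 base pairs per pUC19, 30 µM base pairs corresponds to about 11 nM plasmid. Without binding, that band should persist, since glutaraldehyde alone does not appreciably shift duplex DNA. Degradation or nicking could also remove it, but would give a smear or a discrete relaxed band instead of retarded complexes.

Unequal ATP consumption could matter if one reaction ran short. Wild type uses about 0.3 × 200 × 15 = 900 µM, or 18% of the supply, while the variant uses 360 µM, or 7%. Both retain over 4 mM ATP, well above a typical submillimolar Km, and ATP remains in at least fourfold excess over ADP. Depletion is therefore unlikely to explain a twofold difference. Slower cycling could alter time spent on DNA, but that would be a real property of the variant.

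Fixation accumulates complexes, and a few bound proteins may suffice to shift a plasmid. The endpoint therefore measures the protein input needed for a shift, rather than occupancy or an equilibrium constant. Identical treatment still makes the comparison useful.

The ratios to report are one wild-type monomer per 100 base pairs and one variant monomer per 50 base pairs, or about 27 and 54 monomers added per plasmid. The variant still binds DNA but needs roughly twice as much protein for a complete shift, within the resolution of the titration. This indicates modestly weaker apparent binding in ATP, alongside a fivefold lower ATPase rate. The ratios should not be presented as binding-site sizes or dissociation constants.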